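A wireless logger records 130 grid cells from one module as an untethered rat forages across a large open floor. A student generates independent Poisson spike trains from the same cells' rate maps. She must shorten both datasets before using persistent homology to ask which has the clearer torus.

Analyze both datasets using their most active movement vectors and, separately, equally many random ones.

**1. Why is random selection insufficient?** It largely hides recorded tori but strengthens Poisson tori. High-activity selection does the opposite.

**2. Which control should she add?** She should multiply all simulated rates by one rectified sum of cosines, averaging one, at her recorded spectral peaks. Under both selections, this should mirror the recording.

**3. What should she report?** She should give all six identically processed results, including any reversal, whose size she must measure herself.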